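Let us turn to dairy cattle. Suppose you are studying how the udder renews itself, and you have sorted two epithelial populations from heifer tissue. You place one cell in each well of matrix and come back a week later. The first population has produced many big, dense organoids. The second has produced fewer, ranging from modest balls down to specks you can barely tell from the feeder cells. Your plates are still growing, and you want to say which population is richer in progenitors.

Those specks are what an experienced eye would stop at. When clone sizes run right down to the limit of what you can see, there are probably more clones below it. Your count therefore mixes how many cells founded a clone with how big the clones grew. Equal progenitor frequencies can look very unequal, and extra plates will only repeat the error.

So ask each well whether it contains cells that can form colonies. First, write down what you see, and do not fix anything. Next, harvest each well separately, even where you see nothing. That is the step that matters most, because picking only organoids preserves the bias.

The mouse recipe is your starting point. Give 5 mg/ml dispase for 60–90 minutes at 37°C, follow with 0.25% trypsin/EDTA for 3–4 minutes, and pipette the cells apart. Move each harvest to adherent culture with irradiated fibroblasts and mammary colony medium containing serum and EGF. Use 5% oxygen and 10 µM Y-27632, without which mouse basal colony-forming cells are underdetected. Check that both of your bovine populations grow in these conditions. Plate everything from the specks and blanks, and a known fraction from big organoids.

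After 6–7 days, count epithelial colonies. Divide the wells that gave any by the wells you tested, and you have frequency. Divide a clone's colonies by the fraction plated, and you have its output. Keep these apart, and show outputs as medians and distributions, since they can span orders of magnitude.

Now compare your microscope notes with the colonies, population by population. In mouse luminal cells, expect the eye to miss about half. In cattle, you must measure it. Also try requiring several colonies, since one could come from a founder that never divided.

Finally, remember that culture may awaken potential. Assay freshly sorted cells for pre-existing activity, and transplant before you call anything a stem cell.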